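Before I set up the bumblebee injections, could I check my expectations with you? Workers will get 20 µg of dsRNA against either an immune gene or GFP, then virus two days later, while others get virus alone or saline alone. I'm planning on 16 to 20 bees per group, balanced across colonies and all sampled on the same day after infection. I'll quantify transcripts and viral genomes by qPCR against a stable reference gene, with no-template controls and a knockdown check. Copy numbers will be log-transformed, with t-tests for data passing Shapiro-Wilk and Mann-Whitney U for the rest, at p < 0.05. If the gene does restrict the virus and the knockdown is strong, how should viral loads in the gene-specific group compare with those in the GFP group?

Your dose is large: assuming roughly 500 base pairs, 20 µg is about 60 pmol, or tens of trillions of molecules. That much dsRNA can stimulate antiviral defences or compete for RNAi machinery regardless of sequence. Both dsRNA groups get the same amount, though, so this would hide the gene's effect only if it nearly abolished infection or disabled the same pathway. Your virus-alone group will help reveal such a shift.

Timing could also compress the difference. A fast injected virus can plateau within a few days, while protein depletion lags behind transcript loss. Two days of lead time is reasonable, provided you sample while loads are still rising.

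The choice of test matters much less. With 16 to 20 bees, both tests have similar power and detect a shift of roughly one standard deviation, about threefold if the scatter is half a log. They should disagree mainly over borderline effects.

You should expect higher viral loads in the gene-specific group than in the GFP group. Keep that as your primary comparison, since GFP dsRNA alone may lower loads relative to virus alone.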